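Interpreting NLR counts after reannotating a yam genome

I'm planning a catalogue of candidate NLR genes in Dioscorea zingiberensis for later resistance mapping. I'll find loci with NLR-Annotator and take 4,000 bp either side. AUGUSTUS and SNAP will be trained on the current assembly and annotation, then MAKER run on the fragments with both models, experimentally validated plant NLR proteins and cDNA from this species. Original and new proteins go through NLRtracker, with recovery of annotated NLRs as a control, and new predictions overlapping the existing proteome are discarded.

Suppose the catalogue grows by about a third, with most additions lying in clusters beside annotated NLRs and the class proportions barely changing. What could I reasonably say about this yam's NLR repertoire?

Let's start with what these tools assume. NLR-Annotator grew out of work on crops such as potato and wheat, and it needs recognisable NLR motifs in the usual order. Those motifs are conserved across flowering plants, so yam should qualify. As a monocot, it should lack typical TIR-NLRs, and their absence wouldn't signal a failure. The gene predictors depend more on the species, but we're training them on this one and supplying its own cDNA.

We also assume that a gene fits inside its fragment. A long intron could carry an exon beyond our 4,000 bp flanks, but that would mostly truncate a model or change its class without inventing a locus. Recovery of annotated NLRs at full length will show how often it happens.

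Could the additions be things we shouldn't count? Discarding overlaps prevents us from recounting annotated genes, and uncollapsed haplotypes would more often appear on separate contigs than beside known NLRs. Pseudogenes are more plausible, because clusters collect them and MAKER can splice around a disabling mutation. Some additions will probably be such remnants, so we should report complete and partial models separately. However, nearly all would have to be defective to erase the undercount, and tandem arrays are just where routine annotation and repeat masking tend to lose real genes.

So we can reasonably say that the original annotation missed about a quarter of the candidate NLRs now detected, mainly in known clusters, and that the repertoire is larger than it appeared but similar in class composition. That pattern fits local tandem duplication, although it doesn't establish expansion relative to other yams or resistance function for any gene. The catalogue may still omit NLRs hidden in fused or incorrect existing models, given our overlap filter. For mapping, we have more candidates in largely the same regions.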